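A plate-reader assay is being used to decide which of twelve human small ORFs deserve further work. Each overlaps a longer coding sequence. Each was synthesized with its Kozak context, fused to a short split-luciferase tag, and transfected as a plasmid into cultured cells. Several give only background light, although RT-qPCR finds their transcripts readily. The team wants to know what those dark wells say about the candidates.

Light from such a well is the end of a chain of events. Ribosomal subunits load at the cap and scan, some reach the intended AUG, and some of those initiate. The product then accumulates until decay balances synthesis. Approximately,

L = c × M × a × p / k,

where L is background-subtracted light, c is a detection constant, M is mRNA abundance, a is the rate of ribosome arrival per transcript, p is the probability of initiation, and k is the protein's decay constant.

Reading low L/M as instability assumes that the Kozak context guarantees a high p. But recognition can also depend on native sequence much farther upstream. Trimming that away may raise a, by removing upstream AUGs, while lowering p enough to darken the well. The procedure follows from these terms.

1. Vary the leader. Compare the minimal construct, one with the entire native 5′ sequence, and one with that sequence's upstream AUGs mutated. The protein is unchanged, so differences in L/M should reflect a × p. Expression from the third also shows that reinitiation is unnecessary.

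2. Isolate p. In parallel constructs with identical 3′ sequences, give a distinguishable tag to a downstream product in another frame. Its signal D scales roughly with M × a × (1 − p), so L/D tracks p/(1 − p). Lower L with higher D at similar M indicates skipping.

3. Distinguish sequence from distance, using an unrelated AUG-free leader matched for length and GC content, followed by progressive 5′ deletions.

4. Verify the source of L by mutating the candidate's start codon.

5. Keep plasmid delivery throughout. The native leader's benefit can diminish with mRNA transfection and invert in lysate, so these terms do not transfer between systems.

The effect is thinly documented and its mechanism is unknown. Run the first step on each dark candidate before discarding it.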